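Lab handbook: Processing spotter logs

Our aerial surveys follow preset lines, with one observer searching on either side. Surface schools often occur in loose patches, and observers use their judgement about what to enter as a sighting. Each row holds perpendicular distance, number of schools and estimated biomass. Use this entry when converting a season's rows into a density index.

Most people would first fit a detection function. That can inflate biomass, because splitting nearby patches and lumping distant ones imitates missed fish.

1. Plot total schools and total biomass per equal-width distance band, because regrouping preserves these sums.
2. If both stay flat out to distance w, use a strip transect, because distance needs no correction there. Divide biomass within w by 2wL, where L is length searched.
3. If the sums decline, narrow the strip or model detection of individual schools, because those losses are probably real.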